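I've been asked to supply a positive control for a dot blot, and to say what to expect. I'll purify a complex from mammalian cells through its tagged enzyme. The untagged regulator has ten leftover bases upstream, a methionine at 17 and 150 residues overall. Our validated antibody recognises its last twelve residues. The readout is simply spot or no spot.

Spare sequence ahead of a gene with an early second start catches my eye. It can produce mostly a shortened subunit, probably through later initiation, and that subunit can still accompany its partner through purification. It could happen here, and would matter if I were judging regulation or interpreting an invisible N-terminus.

But it can only mislead when the answer depends on the missing residues. Chains beginning at 1 and at 17 both end in the same epitope, so any mixture will bind this antibody. I expect a positive spot. I'll use the existing construct, apply the purified complex beside the usual negative control, and develop the blot normally.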